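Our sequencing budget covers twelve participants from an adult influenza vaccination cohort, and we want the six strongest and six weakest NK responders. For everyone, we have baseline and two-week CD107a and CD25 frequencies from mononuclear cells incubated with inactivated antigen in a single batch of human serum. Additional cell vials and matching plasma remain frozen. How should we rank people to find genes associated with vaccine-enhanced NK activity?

The natural first move is to rank by the rise in CD107a or CD25. Consider, though, what produces that number:

Observed rise = cellular change + effect of changed antibody + noise.

A shared serum makes the middle term zero. Its existing IgG already elicits both markers, and their cellular term is small. CD25 is sustained by IgG and type I interferon, while T cell IL-2 contributes nothing detectable. You would largely be ranking noise.

IFN-γ does depend on IL-2 and persists without IgG, making it the better measure of the first term. Deplete part of one serum batch with protein G and rerun both visits in both portions. Within each, calculate:

Score = (antigen − control) at two weeks − (antigen − control) at baseline.

Choose consistent IFN-γ extremes within cytomegalovirus strata, or your genes may simply mark infection status.

Obtain the middle term separately from CD107a, exposing identical baseline cells to each participant's two plasmas, by vaccine type. It can be positive after intramuscular vaccination. Published findings disagree, however, so verify its direction and your rankings' repeatability before sequencing.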